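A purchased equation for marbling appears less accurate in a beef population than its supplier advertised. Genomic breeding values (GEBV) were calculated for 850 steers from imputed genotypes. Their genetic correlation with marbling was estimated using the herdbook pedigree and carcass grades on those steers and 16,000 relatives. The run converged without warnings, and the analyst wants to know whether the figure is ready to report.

Analysts often fix the GEBV residual variance at zero, which forces imputation and pedigree errors into its genetic variance. Estimated GEBV heritability can actually be as low as 0.4. In theory, the constraint multiplies the correlation by roughly the square root of that heritability, while omitting a positive residual covariance inflates it.

Rerun the bivariate REML with both residual variances and their covariance free, starting the GEBV residual at no less than 5% of its variance. Compare the fits to see the net effect. Keep the free model unless that residual converges to zero.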